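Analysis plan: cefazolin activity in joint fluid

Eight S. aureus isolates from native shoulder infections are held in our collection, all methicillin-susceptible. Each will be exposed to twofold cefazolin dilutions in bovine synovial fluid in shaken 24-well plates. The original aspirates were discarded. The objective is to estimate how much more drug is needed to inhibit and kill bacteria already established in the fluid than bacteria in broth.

Aggregate size increases with incubation, and infected joints can hold both microscopic aggregates and visible clumps. Because efficacy may depend on size, one arbitrary dosing time cannot support a general estimate.

We will therefore analyse two strata, both started at 10^5 CFU/ml, 37°C and 200 rpm. The microscopic stratum will be dosed when most cells lie in 5–30 µm aggregates without visible clumps, at around 6 hours. The visible stratum will be dosed when clumps appear, at around 9 hours.

Findings vary between laboratories, and clinical support for this range is thin. SYTO 9 confocal pilots before, at and after 6 hours will establish timing for each isolate and fluid lot in these plates. Size alone will determine eligibility, however well the drug kills.

Dispersed parallel wells will supply baseline counts and set the inocula for broth and immediately dosed synovial fluid comparators. The 24-hour endpoints are MIC after centrifugation and the concentration killing 99.9% of baseline after dispersal. Fold changes over broth will be reported separately by stratum, and conclusions generalised only where both agree.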